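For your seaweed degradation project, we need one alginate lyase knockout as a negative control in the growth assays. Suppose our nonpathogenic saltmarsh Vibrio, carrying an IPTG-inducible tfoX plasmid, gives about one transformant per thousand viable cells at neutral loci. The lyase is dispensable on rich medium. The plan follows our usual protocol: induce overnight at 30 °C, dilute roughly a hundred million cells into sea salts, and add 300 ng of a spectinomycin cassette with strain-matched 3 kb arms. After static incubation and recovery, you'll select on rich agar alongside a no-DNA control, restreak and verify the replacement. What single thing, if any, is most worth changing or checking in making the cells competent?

The starting point is the expected yield. A hundred million cells at one transformant per thousand would give about 100,000 transformants if viability holds. Only one correct clone is required, so even a hundredfold penalty at this locus combined with a tenfold loss of viable cells would leave about a hundred.

An empty plate could reflect poor competence, inadequate DNA or death of the mutant. Weak tfoX induction or unsuitable salts would reduce competence, but the stated frequency belongs to this strain and the usual protocol is being followed. The DNA is ample: 300 ng of a fragment around 7 kb is roughly forty billion molecules, or several hundred per cell. Secreted nucleases may destroy some, but that loss is already reflected in the frequency at neutral loci. Strain-matched 3 kb arms remove sequence divergence and short homology as obstacles. The recovery step allows resistance to be expressed, and because the lyase is dispensable on rich medium, selection should not lose the knockout.

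A colony, in turn, shows only spectinomycin resistance. Spontaneous mutants would grow too, but they should be orders of magnitude rarer than transformants, and the no-DNA plate reveals both that background and any failure of selection. A cassette inserted elsewhere, or a colony mixed with wild-type cells, would be caught by restreaking and verifying the replacement.

Other alginate lyases could allow a correct mutant to keep growing on alginate, since many vibrios carry several. That bears on how the growth assay is read, but it is unaffected by how the cells are made competent.

With so large a margin, the risk of missing the knockout through inadequate competence is very small. No change or extra check is warranted at that step, and the usual protocol should be followed.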